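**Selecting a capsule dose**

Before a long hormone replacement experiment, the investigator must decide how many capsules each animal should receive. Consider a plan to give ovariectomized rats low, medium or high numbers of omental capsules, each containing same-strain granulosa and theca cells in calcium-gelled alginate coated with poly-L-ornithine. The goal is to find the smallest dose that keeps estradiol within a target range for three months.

Estradiol from some capsules of this kind diminishes from roughly day 40–60, although progesterone is unchanged and most cells survive. A dose chosen early may then undershoot later, while one chosen late may overshoot initially.

Laboratories report differing outcomes, so establish the time course first. Assay both hormones weekly for 90 days beside empty-capsule and ovary-intact groups, and check explants for mineralization. If estradiol alone falls persistently, compare matched strontium-gelled capsules before increasing the number implanted, because strontium prevents the fall in this design. Choose the smallest adequate dose in a gel that gives level output, staying with calcium if it qualifies.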